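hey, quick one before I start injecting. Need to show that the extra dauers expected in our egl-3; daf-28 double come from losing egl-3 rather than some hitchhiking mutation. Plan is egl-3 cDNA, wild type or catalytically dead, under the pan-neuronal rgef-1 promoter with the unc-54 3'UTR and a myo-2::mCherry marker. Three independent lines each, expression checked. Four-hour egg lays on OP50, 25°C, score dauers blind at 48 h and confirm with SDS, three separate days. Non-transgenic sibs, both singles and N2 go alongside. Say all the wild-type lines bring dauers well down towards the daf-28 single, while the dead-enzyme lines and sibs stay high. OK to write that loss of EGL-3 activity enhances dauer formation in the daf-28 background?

The first thing I'd weigh is the timed lay, because it only synchronises strains if their mothers lay eggs of similar age. Animals lacking egl-3 tend to retain eggs, so their progeny may start a few hours ahead, and rescue could remove that head start. Since daf-28 dauers can recover quickly, an age offset could shift a 48-hour count. However, your non-transgenic sibs share mothers and plates with the rescued animals, so egg retention cannot explain why one group drops while the other stays high.

Scoring could also mislead if the double made partial dauers or simply grew slowly. SDS confirmation deals with that, because delayed larvae and most incomplete dauers would die. The pharyngeal marker should remain visible in dauers, and any tendency to misclassify them as non-transgenic would affect the dead-enzyme lines too. Those lines also control for effects of the marker, promoter load and array.

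Then there is the expression pattern. Arrays are mosaic, and rgef-1 will miss any non-neuronal site of action, but both would weaken rescue, whereas you are supposing a strong effect in all three lines. Excess EGL-3 might conceivably suppress dauer formation by processing more insulin-like peptide, bypassing a hitchhiker. That needs both an unrelated enhancer and an overexpression effect that offsets it, which is much less plausible than replacing a missing convertase and returning towards the daf-28 baseline. The sibs carry the same background mutations, and the expressed but inactive enzyme ties rescue to catalysis.

I'd go ahead and inject as planned. With that outcome, I'd be confident writing that loss of EGL-3 activity enhances dauer formation in the daf-28 background at 25°C, and the risk that a hitchhiker explains it would be low. Your sentence doesn't depend on knowing which peptides or neurons are responsible, so it stays within what the experiment shows.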